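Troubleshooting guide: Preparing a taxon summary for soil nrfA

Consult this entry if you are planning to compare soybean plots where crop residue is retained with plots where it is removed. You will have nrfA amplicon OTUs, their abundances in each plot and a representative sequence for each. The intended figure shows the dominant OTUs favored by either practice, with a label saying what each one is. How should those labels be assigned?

Use a clade-labeled nrfA database that includes soil clones from your first run. With FunGene's unmodified lineages, expect many of the dominant OTUs that separate field treatments to read only "Bacteria." The clade-labeled alternative greatly reduces that number, though the names are not shown to be more correct. The improvement could stem from its labels or its closer references, so retain both.

To set it up, combine references of established clade with the clones belonging to those clades, and fill missing ranks. Add the clade to all six levels, beginning `CladeX_Bacteria;CladeX_Phylum;` and continuing to genus. Always derive it from the sequence's assignment, whatever the organism is called. Apply mothur's classify.seqs with the Wang method. A bootstrap cutoff of 50% will serve, without being a proven best value.

If the broad residue trends barely change, that is normal, as the benefit lies in naming. If some OTUs remain unclassified, show them that way. If an OTU matches only clones, label it with the clade alone. Label all others with their clade and deepest supported taxon.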